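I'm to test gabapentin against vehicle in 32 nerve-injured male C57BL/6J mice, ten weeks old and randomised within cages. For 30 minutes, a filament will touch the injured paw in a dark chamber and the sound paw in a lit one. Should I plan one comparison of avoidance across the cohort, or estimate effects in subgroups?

One comparison means letting an average speak for everyone. That misleads when the average includes a class that cannot show the response, because its zero drags the estimate down. In this assay, females can be such a class. They may fail to develop avoidance under a protocol that works in males, leaving a drug nothing to reduce, while total time in light looks similar. A mixed cohort would need validating within each sex, with any failing sex called inconclusive.

But my mice are all males of one strain and age. There is no second sex to dilute the result, and splitting them would only give me noisier estimates.

I'll make the single comparison. As usual, I'll subtract percent time in light in the first five minutes from that in the last five, confirm that controls rise, and report the drug-vehicle difference with its confidence interval, as a result in males.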